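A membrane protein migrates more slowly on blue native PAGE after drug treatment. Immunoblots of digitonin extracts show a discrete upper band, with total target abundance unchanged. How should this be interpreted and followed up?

A discrete upper band suggests that the drug promotes a larger complex, either with a partner or with more copies of the target. Altered conformation or bound lipid and detergent can also slow migration, so the shift alone establishes neither oligomerisation nor that drug is bound.

Repeat with a dose series and matched vehicle at a fixed digitonin to protein ratio, checking that the lower band falls as the upper rises. Then titrate digitonin, roughly 2 to 8 g/g, and add drug directly to untreated extract to see whether intact cells are required.

Identify partners by immunoprecipitation and quantitative MS, confirming by knockdown, and test self-association with two differently tagged copies. A drug may also promote capture of an unrelated complex during extraction, though this may not apply to your protein, so check colocalisation. Crosslinking before extraction helps show that the association exists in the membrane. If these are negative, probe conformation by limited proteolysis.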